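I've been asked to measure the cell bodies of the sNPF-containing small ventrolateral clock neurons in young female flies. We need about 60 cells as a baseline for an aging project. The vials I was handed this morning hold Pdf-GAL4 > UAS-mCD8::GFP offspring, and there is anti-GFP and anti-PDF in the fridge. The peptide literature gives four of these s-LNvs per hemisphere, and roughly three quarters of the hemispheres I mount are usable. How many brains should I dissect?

Can I budget on four? I couldn't if labeling depended on sNPF-GAL4, which can reproduce only part of its gene's pattern and rarely marks these neurons detectably. But my flies carry Pdf-GAL4, which reliably labels all four PDF-positive s-LNvs. Their also making sNPF has no bearing on whether I will see them, so the published count applies.

That gives 60/(2 × 4 × 0.75) = 10 brains. I'll dissect ten, stain as usual, distinguish the small cells from the large LNvs by position and size, and start measuring.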